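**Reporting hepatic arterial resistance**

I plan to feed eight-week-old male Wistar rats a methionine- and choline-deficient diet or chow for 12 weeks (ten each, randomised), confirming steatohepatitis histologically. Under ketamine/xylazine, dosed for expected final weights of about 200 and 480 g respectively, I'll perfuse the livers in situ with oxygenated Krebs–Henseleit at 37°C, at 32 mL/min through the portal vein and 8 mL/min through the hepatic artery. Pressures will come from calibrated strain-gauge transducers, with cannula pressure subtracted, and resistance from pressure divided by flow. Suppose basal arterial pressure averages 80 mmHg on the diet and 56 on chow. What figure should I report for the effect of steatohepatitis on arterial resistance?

Dividing pressure by 8 mL/min gives me 10 mmHg·min/mL on the diet and 7 on chow, an apparent rise of 43%. But I'm pushing identical flows through livers from rats weighing 200 and 480 g, and a smaller vascular bed has a higher resistance even when its vessels are healthy.

How much smaller would the diseased livers need to be to explain everything? About 30%. As rough estimates, I'd expect 14 to 16 g on chow and 8 to 10 g on the diet, allowing for the higher liver-to-body ratio with steatosis. That is enough. With livers of 9 and 15 g, arterial flows are 0.89 and 0.53 mL/min/g, giving resistances of 90 and 105 mmHg·min·g/mL. The increase disappears and may reverse. The smaller livers also receive more portal flow per gram, which can itself raise arterial resistance.

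Could I simply correct for weight afterwards? Only approximately, because fat adds mass without adding vessels in proportion, and resistance varies with flow and distending pressure.

So I wouldn't report 43% as the effect of steatohepatitis. I'd give 10 versus 7 as whole-organ resistances confounded by size, alongside values calculated from flow per gram of measured liver, which will probably show little or no increase. Since the study is still being planned, I'd scale both inflows to expected liver mass, record pressure–flow curves and add weight-matched controls before assigning a figure to the disease.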